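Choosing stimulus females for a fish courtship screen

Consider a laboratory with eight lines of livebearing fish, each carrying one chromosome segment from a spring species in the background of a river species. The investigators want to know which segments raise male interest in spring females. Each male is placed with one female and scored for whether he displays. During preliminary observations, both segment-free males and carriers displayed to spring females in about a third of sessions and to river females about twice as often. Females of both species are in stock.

Use females of the two pure species, assigning half of every line's males to each. Compare the two display rates within each line by Fisher's exact test, with Holm correction across lines. Hybrid females become useful as an intermediate stimulus when rejection of the donor species is so complete that a single segment cannot lift courtship above zero. These males already display to spring females in a third of sessions, so a shift in preference can register directly, and rearing hybrids would only delay the work.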